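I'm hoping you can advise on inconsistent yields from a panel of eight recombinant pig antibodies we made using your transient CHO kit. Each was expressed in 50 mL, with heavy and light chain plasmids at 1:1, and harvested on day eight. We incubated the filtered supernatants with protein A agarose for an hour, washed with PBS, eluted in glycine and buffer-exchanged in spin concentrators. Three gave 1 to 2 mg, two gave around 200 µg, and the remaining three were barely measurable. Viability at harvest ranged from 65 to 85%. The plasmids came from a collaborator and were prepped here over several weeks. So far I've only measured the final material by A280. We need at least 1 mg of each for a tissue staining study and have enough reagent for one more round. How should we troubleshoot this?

Poor expression is likeliest, from variable DNA quality or the sequences themselves. Before using more reagent, run an anti-pig IgG Western on any saved supernatant, flow-through and eluate, alongside a good producer. Track the heavy chain, since free light chain can mislead.

If the supernatant has little antibody, sequence both plasmids, check their integrity on a gel and make fresh endotoxin-free preps. Compare 1:1 and 1:2 heavy to light in 2 mL cultures, then give the five weaker antibodies your remaining reagent, harvesting above about 75% viability.

Intact antibody in the flow-through means poor capture. Ask your collaborator which subclass each construct uses, since protein A ratings for pig serum may not hold for every subclass. Rebind overnight at pH 8, or try protein G.

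If it disappears after elution, neutralise immediately and use desalting columns instead of concentrators.

For persistent failures, move the variable regions onto your best producer's backbone. Titrate the 200 µg batches too, as they may cover your staining.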